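A control is untreated only if its surroundings don't supply the treatment.

In snail ganglia, neighbouring cells release nitric oxide. A drug that delivers more can therefore do almost nothing, although it excites the same neurons in isolation. The response is probably saturated already, and the messenger looks unimportant.

In bacterial cultures, a casamino acid supplement can deliver iron through an unidentified compound. Controls given no iron carrier then grow well, concealing the benefit of the carrier under test. Both baselines are raised by an overlooked source.

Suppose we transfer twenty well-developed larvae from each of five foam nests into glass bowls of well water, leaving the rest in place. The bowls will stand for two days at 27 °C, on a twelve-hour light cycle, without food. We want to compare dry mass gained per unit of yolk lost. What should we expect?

Here too an input is presumed missing, though the environment could provide it unrecorded. The bowl corresponds to the ganglion or medium, and swallowed debris to the hidden supply. Since only one group is exposed, expect any ingestion to favour aquatic efficiency. If it provided 20% of the gain, the overestimate would be 25%; its real share is unknown.

Larvae in apparently clean water can fill their guts and produce feces within two days, while nest siblings remain packed with yolk. Before interpreting size:

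1. Sample at transfer, then at matched ages, including the first day.
2. Examine both groups from below, scoring yolk, foreign contents and feces separately.
3. Calculate efficiency only before ingestion begins, excluding gut contents from both masses.
4. For differences arising later, name both yolk use and incidental feeding as possible causes.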